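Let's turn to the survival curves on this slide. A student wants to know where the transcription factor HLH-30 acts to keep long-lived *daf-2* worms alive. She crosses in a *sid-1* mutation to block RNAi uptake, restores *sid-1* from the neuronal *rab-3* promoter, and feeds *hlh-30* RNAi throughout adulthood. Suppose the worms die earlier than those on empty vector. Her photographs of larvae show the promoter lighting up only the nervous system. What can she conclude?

Writing "HLH-30 acts in neurons" would claim a tissue she hasn't isolated. Promoters can change with age, and *rab-3* transgenes can switch on in the gut around adult day 5, with most of life still ahead. Larval pictures miss that, and so do controls without the transgene. Few lines have been examined, so she should test hers by measuring fluorescent reporter silencing in gut and neurons on days 5 and 10, and by knocking down *hlh-30* in the intestine alone. Until then, her answer is neurons, intestine or both.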